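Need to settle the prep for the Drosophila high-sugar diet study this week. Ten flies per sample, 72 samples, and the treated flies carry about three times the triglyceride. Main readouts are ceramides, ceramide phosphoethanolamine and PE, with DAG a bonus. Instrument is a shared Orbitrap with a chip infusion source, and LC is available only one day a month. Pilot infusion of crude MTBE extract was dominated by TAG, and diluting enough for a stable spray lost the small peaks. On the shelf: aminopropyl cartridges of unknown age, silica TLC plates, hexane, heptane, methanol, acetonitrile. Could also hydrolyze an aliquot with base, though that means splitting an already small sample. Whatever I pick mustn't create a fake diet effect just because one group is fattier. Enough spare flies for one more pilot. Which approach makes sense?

I'd pilot the aminopropyl cartridges beside a hexane/methanol partition, then infuse. Hydrolysis destroys PE and DAG, and TLC is laborious for 72 samples.

Add class-matched standards, including deuterated ceramide, before extraction. Condition a 100 mg cartridge with hexane, load in hexane, and remove TAG with 2 mL of 9:1 hexane/MTBE. Elute with 2 mL of 1:1 MTBE/methanol, rinsing the sample tube with it first, then 2 mL methanol. Pool, dry and redissolve in your spray solvent.

To partition, vortex dried extract with 2 mL hexane and 1 mL methanol containing 2% water, spin and dry the lower layer. More water drives ceramides into the hexane. PE stays, and ceramide phosphoethanolamine probably does too. Either method may lose some DAG.

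For the pilot, split one control extract and add triolein to half to triple its TAG, running triplicates and blanks. Proceed if recoveries are good and analyte-to-standard ratios agree within about 15%, since fat could alter ceramide losses. If both pass, partitioning is quicker.

If neither does, buy fresh cartridges or run crude extracts on your LC day (72 twelve-minute runs take under 15 hours). Randomize diets across batches.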